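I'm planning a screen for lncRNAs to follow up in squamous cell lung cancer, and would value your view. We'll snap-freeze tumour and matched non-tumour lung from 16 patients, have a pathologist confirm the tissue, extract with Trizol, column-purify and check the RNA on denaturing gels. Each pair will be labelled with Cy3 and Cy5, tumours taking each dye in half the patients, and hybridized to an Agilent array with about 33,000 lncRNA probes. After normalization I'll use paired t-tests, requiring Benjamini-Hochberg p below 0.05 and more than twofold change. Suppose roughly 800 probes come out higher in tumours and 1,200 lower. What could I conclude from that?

On its face, you'd have about 2,000 probes marking lncRNAs that differ between these tumours and matched lung, with more falling than rising.

Could the array have manufactured that? Dye bias is the main candidate, but tumours take each dye equally often, so it cancels from the average. Each pair also shares an array, which removes most spot and slide variation. Could it be a quirk of these patients? Pairing removes their baseline differences, and one or two unusual tumours would inflate the variance and struggle to pass a paired test. Sixteen pairs is reasonable for finding consistent twofold changes. Your correction aims to hold false discoveries to about 5%, very roughly 100 probes on a list this size, so chance can't explain the bulk of it.

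The straightforward reading holds: lncRNA expression differs widely in squamous tumours, and most of your hits should be real. Collapse the probes to distinct transcripts, rank them by fold change, signal strength and consistency across patients, and take the best into your follow-up.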